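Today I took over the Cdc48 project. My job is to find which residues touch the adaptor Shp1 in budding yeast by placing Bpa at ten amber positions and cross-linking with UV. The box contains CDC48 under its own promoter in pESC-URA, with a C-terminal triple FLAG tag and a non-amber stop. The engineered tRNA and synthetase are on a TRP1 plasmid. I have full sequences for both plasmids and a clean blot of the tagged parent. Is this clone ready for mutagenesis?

The backbone would need work first if it carried the leucine tRNA gene that can accompany a LEU2 marker. In pESC-LEU, that gene starts 463 nucleotides upstream of the LEU2 start codon and reportedly depresses Bpa incorporation, which is why one deletes its HpaI–SfoI segment. My markers, though, are URA3 and TRP1. Neither plasmid has the LEU2 fragment that brings the gene along, so there is nothing to remove. I will use the clone as it stands.

Each construct gets a single amber codon, and the parent stays as my control. I will begin with three, including a position known to touch Shp1, and compare full-length protein with and without 0.5 mM Bpa to check for background readthrough. Then I will expose the cells to 365 nm light on ice, giving about 54 kJ per square meter over 15 minutes. If the known position shifts only when it gets both Bpa and light, I will finish the other seven. I can order the primers today.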